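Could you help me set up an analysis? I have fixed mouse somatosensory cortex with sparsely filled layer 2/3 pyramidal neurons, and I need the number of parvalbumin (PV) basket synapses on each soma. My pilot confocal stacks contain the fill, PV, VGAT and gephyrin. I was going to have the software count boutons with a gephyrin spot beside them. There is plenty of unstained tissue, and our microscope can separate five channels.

Use that fifth channel for GABA-A receptor α1, and let it decide what counts. Roughly a fifth to a third of real inhibitory synapses on these somata can lack detectable gephyrin, so your rule would undercount and favour large boutons. Touch alone would admit bystanders.

1. Hide gephyrin and mark all PV/VGAT boutons touching the reconstructed soma. Expect around 100. Try several size cutoffs, since strict ones preferentially remove gephyrin-negative boutons.
2. Accept those with α1 between bouton and soma. This confocal criterion needs validation, so set distance limits against shifted-channel controls.
3. Reveal gephyrin, inspect every plane, and score it as detected or undetected. Never tune thresholds towards complete overlap.
4. Report appositions, confirmed synapses and the gephyrin-positive fraction per cell and mouse, without a fixed correction factor.

Not every laboratory sees this shortfall, so test it in your tissue. Bright gephyrin on dendrites at the same depth argues against failed staining. Examine some negative contacts by array tomography or serial electron microscopy before calling your counts absolute.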